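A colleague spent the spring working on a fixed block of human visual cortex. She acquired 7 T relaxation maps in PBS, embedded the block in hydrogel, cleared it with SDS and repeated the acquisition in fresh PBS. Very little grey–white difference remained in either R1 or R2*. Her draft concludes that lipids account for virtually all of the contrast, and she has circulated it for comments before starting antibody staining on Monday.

The conclusion is premature, and staining should wait. Even in fresh PBS, her block may occupy up to three times its former volume, which would weaken any surviving contrast. She should shrink it in 47.5% 2,2′-thiodiethanol (TDE) until readings plateau, verify near-baseline grey and white volumes, and repeat the maps. The draft should give the proportion of each white-minus-grey difference lost in both liquids. Partial recovery would undercut her claim, though it has little documentation and needs measuring here. A TDE-only vial will help her assess the solvent's own influence.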